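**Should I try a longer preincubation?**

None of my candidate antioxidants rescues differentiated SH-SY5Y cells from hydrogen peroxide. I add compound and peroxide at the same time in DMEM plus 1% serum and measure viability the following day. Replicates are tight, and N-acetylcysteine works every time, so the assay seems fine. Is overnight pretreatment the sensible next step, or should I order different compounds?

The detail that stands out is your DMEM with 1% serum. Carnosic acid can look inactive there yet protect in Neurobasal-based medium with no preincubation. N-acetylcysteine is effective in both, so your control cannot exclude this problem.

Before changing timing or compounds, switch the cells one day ahead to phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27, antibiotics and no serum. Keep a DMEM set beside them. Retitrate peroxide to give similar damage, expecting Neurobasal cultures to be more sensitive, and recheck compound toxicity in each.

Then co-treat for 24 hours over finely spaced doses, including 1 mM N-acetylcysteine and 5 µM carnosic acid. Read WST-1 and LDH with cell-free controls. Express rescue in each medium as 100 × (co-treated − peroxide alone) / (vehicle − peroxide alone), give confidence intervals, and test the compound-by-medium interaction.

This effect is unexplained and rests on a single compound from one lab, so your candidates may still fail. If carnosic acid also fails in Neurobasal, inspect its stock and your injury level before believing the other negatives.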